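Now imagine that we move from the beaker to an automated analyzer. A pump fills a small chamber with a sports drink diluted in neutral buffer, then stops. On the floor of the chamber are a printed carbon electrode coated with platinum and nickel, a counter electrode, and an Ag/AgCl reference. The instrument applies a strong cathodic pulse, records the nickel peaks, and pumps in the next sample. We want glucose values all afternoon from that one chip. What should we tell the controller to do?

Program a minute at about −0.2 V after each measurement, before the pump restarts. Why negative, when you learned to clean platinum by oxidizing it? Ask which metal handles the glucose. It is nickel, with platinum there to raise the local pH. We suspect oxidized nickel hangs on to gluconate, and even zero to +0.2 V makes repeated use worse. Nor does the big cathodic pulse do this job, so the gentle step must come first. Evidence across designs is thin, so cycle a concentrated standard on your chip and adjust until the currents hold steady.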